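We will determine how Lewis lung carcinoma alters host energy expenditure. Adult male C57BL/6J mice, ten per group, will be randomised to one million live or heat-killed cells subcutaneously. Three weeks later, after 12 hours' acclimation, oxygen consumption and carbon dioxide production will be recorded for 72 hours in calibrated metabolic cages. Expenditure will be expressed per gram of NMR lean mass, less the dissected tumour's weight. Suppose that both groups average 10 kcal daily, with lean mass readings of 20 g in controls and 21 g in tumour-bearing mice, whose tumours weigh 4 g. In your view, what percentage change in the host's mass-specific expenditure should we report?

Let's start with the planned arithmetic. Controls spend 10 kcal over 20 g, or 0.50 kcal per gram daily. For tumour-bearing mice we subtract 4 g from 21 g and get 10 over 17, or 0.59, an apparent rise of about 18%.

Now we check whether the numerator and denominator describe the same tissue. In controls they do. In the other group we have removed the tumour's mass, but the cage still measures its respiration, so we are crediting that to the host. This error occurs in only one group and cannot cancel.

How large must it be to matter? At the control rate, 17 g of host would spend 8.5 kcal, so a tumour using 1.5 kcal daily would explain the entire rise. That is about three quarters of the average lean tissue rate per gram. If the tumour matched the host gram for gram, we would have 10 over 21, a fall of about 5%. A large, glycolytic, partly necrotic tumour probably respires less than that, but even a rough allowance of 0.5 to 1 kcal cuts the rise to about 12% or 6%. With the tumour making up nearly a fifth of lean mass, we cannot neglect it.

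We should also ask whether the remaining grams are comparable. The host has 3 g less lean tissue, probably largely muscle, while costly organs and the need to keep warm remain. Expenditure per gram can therefore rise without any tissue becoming more active.

So we should not report an 18% increase in host expenditure. That figure is an upper bound that assumes a metabolically inert tumour, and these measurements cannot determine the true change. We can report unchanged whole-animal expenditure, 15% less tumour-free lean mass, and about 5% lower expenditure per gram of total lean mass. A host-specific figure needs an independent estimate of tumour oxygen consumption, for example from blood flow and arteriovenous oxygen difference, subtracted before adjusting for host lean mass by regression.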